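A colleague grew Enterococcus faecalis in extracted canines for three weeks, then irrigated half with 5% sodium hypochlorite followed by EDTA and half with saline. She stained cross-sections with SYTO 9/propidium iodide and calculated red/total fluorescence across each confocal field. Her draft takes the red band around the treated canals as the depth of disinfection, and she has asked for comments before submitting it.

That band may overstate killing. Hypochlorite, especially with EDTA, can make bacteria-free dentin stain red, most strongly beside the canal. Saline controls lack this damage and cannot correct for it. She should prepare uninfected canines without hypochlorite, apply the complete irrigation sequence, and image matching depths and root levels at identical settings. This check matters because the artifact is thinly documented and has no correction factor. She should score only bacterial signal inside tubules, using criteria that find almost no killing in those blanks. Failing that, she should report the fluorescence as confounded and use culture.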